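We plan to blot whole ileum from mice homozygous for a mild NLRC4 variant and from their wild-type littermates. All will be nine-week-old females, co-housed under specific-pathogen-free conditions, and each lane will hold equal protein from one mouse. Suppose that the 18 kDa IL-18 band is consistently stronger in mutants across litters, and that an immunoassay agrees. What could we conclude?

Both groups live with something that drives your readout, and a shared stimulus can lift controls until no contrast remains. Wheat that cannot store surplus zinc sets no grain with or without a supplement, because compost alone provides a sterilizing dose. Gut commensals likewise induce IL-18, and can probably conceal a mild inflammasome mutation until the mice are raised germ-free.

For that to mislead you, however, the background must erase the difference, and in your supposed result the difference is plain. You would have no need to rederive the line. Because the 18 kDa band is the cleaved form, you would also be seeing more than extra precursor. Conclude that the variant raises baseline mature IL-18 in the ileum under your housing conditions, and report the difference with its confidence interval.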